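In cell-free transcription-translation assays run without the accessory RNase Csm6, pre-expressing a type III-A Csm complex can erase its repression of a fluorescent reporter. Giving the complex time to assemble before adding the reporter can therefore make an active system look inactive.

This happens with two related Ligilactobacillus salivarius complexes after three hours of pre-expression at 29°C, though the evidence rests on one working guide in one extract. It shouldn't be assumed for other extracts or distantly related complexes. The cause is unknown. Csm may struggle to keep up with new transcripts in an aging extract. Alternatively, the repression may reflect an antisense effect or expression burden that fades during incubation.

With a similar system, add all plasmids together, which can reveal repression that pre-expression hides and needs no extra step. Use 1 nM plasmid encoding T7-driven Csm, Cas6 and a single-spacer array, 0.5 nM P70a-deGFP reporter, 0.2 nM P70a-T7rnap and 0.5 mM IPTG. A workable readout is to split each 12 µL reaction into two 5 µL wells and read fluorescence for 16 hours at 29°C. Subtract a mix-only blank from all endpoints and normalize to a nontargeting guide.

Guide choice can also hide activity, so target several positions. Include early transcript sites without an anti-tag, a target flank that pairs with the crRNA's repeat-derived tag. Such a site can give repression where late or anti-tag sites fail, although guide processing or RNA accessibility could equally explain the difference. Include a template-strand guide as a check on RNA specificity, and add Csm-free and catalytically dead controls before attributing repression to cleavage.

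One failed guide or schedule never proves an effector inactive. Before accepting a negative, run your best candidate and a nontargeting guide under both schedules, in triplicate, with one lot of mix. Compare raw fluorescence as well as ratios. If the nontargeting signal collapses after preincubation, first try a shorter wait or fresh mix.

Pre-expression can still be right for maximizing repression by type I-E Cascade without Cas3. At targets with a functional PAM, it can take reporter expression from about a quarter of the control level to undetectable. It can also cause some repression at a poor-PAM target, so include one as a control. Preassembling purified Csm for a direct cleavage assay also remains appropriate.

If your Csm assay already gives strong, controlled repression after pre-expression, keep it. Otherwise, screen with simultaneous addition. If neither schedule works, try more guides and measure RNA cleavage directly before calling the complex inactive.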